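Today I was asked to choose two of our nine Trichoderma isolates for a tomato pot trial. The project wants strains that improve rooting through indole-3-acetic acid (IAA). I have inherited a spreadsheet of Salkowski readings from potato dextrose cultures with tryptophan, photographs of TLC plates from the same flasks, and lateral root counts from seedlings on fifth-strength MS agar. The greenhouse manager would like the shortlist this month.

I could sort by absorbance, but that would rank reactive indoles in rich broth. My top isolate might make no detectable IAA in dilute MS, however much tryptophan it gets, and still branch roots there. So the root counts cannot rescue the ranking. What I chiefly need is chemistry from the seedling medium, for all nine, since close relatives can differ.

I will give each isolate 48 hours in liquid seedling medium and, separately, in broth. Then I will divide the mycelium between fresh flasks with and without 10 mM tryptophan for a second 48 hours. I need fungus-free controls, plus spiked medium to show that I can recover IAA.

From each flask I will take 30 mL of filtrate to pH 3, extract in the dark with 15 mL of ethyl acetate, dry it down and redissolve in 50 µL. I will spot 5 µL on silica alongside indole standards, using hexane, ethyl acetate, isopropanol and acetic acid at 40:20:5:1. Staining takes van Urk and Salkowski reagents at 1:3, followed by 90°C for seven minutes.

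Height alone could fool me, because other metabolites land there. I want the standard's colour and a gain with tryptophan as well. Even a convincing spot may come with no activity, so each extract goes onto Arabidopsis DR5::GUS for 24 hours, with leaf and root staining compared against solvent and IAA. Live colonies won't do, as they can suppress the root tip signal.

Isolates passing in MS get priority. Those passing only in broth will be listed as capable of making auxin, mechanism unknown, and tried on divided plates with carbon dioxide controlled. I cannot exclude induction by roots, and traces would need mass spectrometry. The pots also need uninoculated controls, because a strain that helps on agar can stunt plants in soil.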